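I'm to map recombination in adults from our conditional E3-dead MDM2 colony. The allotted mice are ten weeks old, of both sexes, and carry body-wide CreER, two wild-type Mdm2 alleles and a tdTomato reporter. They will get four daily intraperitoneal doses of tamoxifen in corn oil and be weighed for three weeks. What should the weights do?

I'll be applying a mild insult just as a gene switches, and if that gene heightens stress responses, the two together can do harm that neither does alone. That is probably why E3-dead MDM2 mice, with p53 building up, can suffer severe gut injury after intraperitoneal dosing yet tolerate the same doses subcutaneously.

But that takes a sensitizing allele, and these animals haven't inherited one. Their MDM2 will go on degrading p53, and all that switches on is a fluorescent protein. For dosing purposes they are an ordinary reporter line.

I expect at most the small, passing dip usual with tamoxifen. I'll inject intraperitoneally and weigh as planned.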